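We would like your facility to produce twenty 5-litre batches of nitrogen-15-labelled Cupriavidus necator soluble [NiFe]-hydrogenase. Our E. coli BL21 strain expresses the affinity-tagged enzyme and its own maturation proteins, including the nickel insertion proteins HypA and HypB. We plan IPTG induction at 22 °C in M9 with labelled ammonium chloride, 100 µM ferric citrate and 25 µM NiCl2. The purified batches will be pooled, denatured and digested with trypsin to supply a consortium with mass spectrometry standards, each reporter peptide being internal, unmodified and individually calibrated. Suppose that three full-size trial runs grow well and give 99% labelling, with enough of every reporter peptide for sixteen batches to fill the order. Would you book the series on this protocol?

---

The main thing that could trouble a hydrogenase preparation in this host is maturation. I know that common BL21 strains are poor at nickel uptake and hydrogenase assembly, partly because they lack functional FNR, and supplying HypA and HypB does not restore transport. With 25 µM nickel, some of your enzyme might therefore lack a complete active site.

Would that matter for this order? You will denature and digest the protein, and a peptide from inactive enzyme is chemically identical to the same peptide from active enzyme. Maturation does include cleavage of a short tail from the catalytic subunit's C terminus, so a reporter at that end could vary with nickel insertion. Yours are internal and unmodified, which removes that concern.

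Incomplete assembly could also destabilize a subunit or cause untagged partners to be lost during purification, leaving the reporters in unequal amounts. However, each is calibrated individually, so nobody is relying on equal stoichiometry, and the trials measured an adequate yield of every one. Any such losses are already included in your figures.

Isotope dilution from the inoculum or other nitrogen sources is answered by the measured 99% labelling. Poor aeration or slow growth on scaling up would be a concern after small flask trials, but yours were at full size and worked three times. That leaves ordinary variation between batches. Pooling evens out differences in composition, and twenty batches against a requirement of sixteen means you could lose four outright, or average a fifth below the trial yield, and still deliver.

None of these possibilities survives as a reason to alter the method, and I am confident that the trials tested what the consortium needs. Yes, I would book all twenty batches on the protocol as it stands.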